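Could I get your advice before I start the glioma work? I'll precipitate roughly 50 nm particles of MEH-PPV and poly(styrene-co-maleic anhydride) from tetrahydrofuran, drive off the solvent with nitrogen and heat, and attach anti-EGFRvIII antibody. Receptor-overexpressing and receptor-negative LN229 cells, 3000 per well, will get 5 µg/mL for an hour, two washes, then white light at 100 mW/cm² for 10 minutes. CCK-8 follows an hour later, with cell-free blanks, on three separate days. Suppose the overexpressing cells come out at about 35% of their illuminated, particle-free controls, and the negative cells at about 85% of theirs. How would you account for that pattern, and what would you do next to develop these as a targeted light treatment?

I start with the fact that MEH-PPV absorbs blue-green light and can generate reactive oxygen species. The exposure is 60 J/cm², a substantial photodynamic dose, and the illuminated controls already account for effects of the lamp alone.

Could the preparation be toxic without light? I'd need it to remove most of the signal within about two hours, and preferentially in one line. These polymers are generally well tolerated in the dark at 5 µg/mL, and the tetrahydrofuran has been evaporated and further diluted. Solvent or general particle toxicity should also hit the negative cells, which lose only 15%. Targeting would raise the particle load on positive cells, but neither that nor antibody binding is likely to cause a 65% loss so quickly.

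I also wonder whether an early CCK-8 reading overstates death. It measures reducing activity, so some injured cells may recover and others die later. That could shift the eventual kill, but it is unlikely to explain away the selectivity.

I read the pattern as receptor-targeted photodynamic damage: the antibody retains particles on EGFRvIII-rich cells through the washes, while slight nonspecific uptake accounts for the drop to 85%. Next I'd vary particle and light doses, including zero light, and measure survival at 24 hours and by colony formation. I'd confirm targeting with isotype-conjugated particles and free-antibody competition, and the mechanism with a reactive oxygen scavenger. Then I'd move to spheroids and cells with native receptor levels, aiming at illumination of the resection cavity, since blue-green light penetrates brain only about a millimetre.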